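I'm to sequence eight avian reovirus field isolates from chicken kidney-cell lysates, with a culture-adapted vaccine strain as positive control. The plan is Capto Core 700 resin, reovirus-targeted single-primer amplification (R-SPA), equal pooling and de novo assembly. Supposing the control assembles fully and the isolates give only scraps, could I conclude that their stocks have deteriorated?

The obvious worry is that divergent viruses won't map to a reference, but de novo assembly doesn't need one.

What bothers me is letting one kind of sample define normal for another. A benchmark contains its source's proportions, so healthy material with different proportions looks faulty. In cholesterol export assays, human serum leads people to expect a large contribution from the transporter ABCA1. Mouse serum gives a small one, possibly for lack of its preferred acceptor, and a working assay can look broken.

My control would set the bar too high in just that way, and I might discard sound stocks.

So no, I couldn't conclude that. Resin and R-SPA ordinarily leave field isolates at about 1–5% viral reads, while an adapted strain can pass half, possibly because its titer is higher. I'll build in host rRNA depletion, which usually takes isolates above 50%. Before making cDNA, I'll anneal probes to chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, remove the probes with DNase I and purify on beads.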